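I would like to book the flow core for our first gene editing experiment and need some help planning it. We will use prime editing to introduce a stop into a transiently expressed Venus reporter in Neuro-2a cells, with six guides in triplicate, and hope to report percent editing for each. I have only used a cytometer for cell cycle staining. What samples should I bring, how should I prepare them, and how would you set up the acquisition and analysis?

I would cotransfect a marker such as mCherry, measure Venus loss in marker-positive cells at about 48 hours, and take percent editing from sequencing. Book about three hours, including setup help, and bring these samples:

- Untransfected, Venus-only, mCherry-only and dye-stained dead cells set gates and compensation.
- Your 18 test wells need triplicate controls containing reporter, marker, editor and a nontargeting guide.
- Each pegRNA also needs triplicates with Cas9 H840A nickase lacking reverse transcriptase, plus any nicking guide you use. A targeted nickase can dim a reporter without editing it, and these wells show whether that happens in Neuro-2a.
- Venus with the stop already installed defines complete loss.

Use 24-well plates with equal total DNA and little reporter, around 10 to 25 ng. Detach gently, resuspend in 300 µL PBS with 2% serum, filter and keep on ice. Leave the cells unfixed and add DAPI to exclude dead ones.

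Unlike for cell cycle work, use logarithmic or biexponential fluorescence axes. Excite Venus at 488 nm and mCherry at 561 nm, keeping the brightest cells on scale and settings fixed. Gate cells, singlets, live cells and then mCherry positives, collecting at least 10,000.

Calculate each well's median per-cell Venus/mCherry ratio and report the percent reduction from each control. The nickase comparison roughly isolates the loss due to editing. Neither is percent editing, because cells carry many plasmids and partly edited cells merely dim. Save cells for amplicon sequencing and report exact edits over all aligned reads, although unexpressed plasmid can dilute that estimate. If you need the percentage of edited cells by flow, use a single-copy integrated reporter and read it after about a week.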